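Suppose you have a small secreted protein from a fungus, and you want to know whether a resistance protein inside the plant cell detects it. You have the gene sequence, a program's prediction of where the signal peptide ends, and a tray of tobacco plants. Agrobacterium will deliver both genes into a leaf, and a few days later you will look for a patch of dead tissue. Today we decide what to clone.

Get the whole coding sequence, and test the full-length protein beside several truncations. Why not just remove the predicted signal peptide? Because the prediction can overshoot, and losing even four extra residues can abolish recognition. Be especially wary beyond about 30 residues, or when predictors disagree. Full length alone is unsafe too, since some effectors are recognised only after trimming. So delete about 20 residues, continue in steps of five or six, and include the predicted site. Reproducible necrosis from any version counts, provided it requires the resistance gene. We don't know how often either design fails, so never reject a candidate on one construct.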